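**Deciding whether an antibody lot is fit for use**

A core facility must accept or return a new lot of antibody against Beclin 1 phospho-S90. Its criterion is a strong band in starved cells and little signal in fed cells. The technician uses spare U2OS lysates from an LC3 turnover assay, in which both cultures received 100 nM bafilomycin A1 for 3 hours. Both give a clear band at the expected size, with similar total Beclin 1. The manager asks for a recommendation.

Postpone the decision until the lot has been tested on cells that never received bafilomycin. Although the drug is used to stop the last stage of autophagy, this routine exposure also induces S90 phosphorylation in fed cells. The supposed negative sample may therefore contain the real target, and a good antibody could fail the test.

Run fed and starved lysates, each with and without drug, and express phospho-S90 relative to total Beclin 1. Apply the acceptance criterion only to the untreated pair, dividing starved by fed. Then divide treated fed by untreated fed to see what the drug contributed. If specificity remains in doubt, compare wild-type Beclin 1 with the S90A mutant, which a specific antibody should not detect.

N-acetylcysteine prevents the drug-induced band, suggesting that reactive oxygen species generated by vacuolar ATPase inhibition are responsible. That mechanism has limited support. It can be checked in separate fed cultures given 5 mM N-acetylcysteine for 1 hour before bafilomycin or vehicle.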